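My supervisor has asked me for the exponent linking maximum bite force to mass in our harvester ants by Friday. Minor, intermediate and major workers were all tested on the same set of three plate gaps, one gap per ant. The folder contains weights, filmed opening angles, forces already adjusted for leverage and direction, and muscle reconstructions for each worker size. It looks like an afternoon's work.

I am tempted to boost the minors for opening so wide, using one curve throughout. But their best angle might be wider too, leaving the majors further from peak. I would then lower an exponent that should rise.

I will fit the muscle model's optimum separately for each worker size and regress it on mass, pooling only if justified. Then I will divide each force by the fraction of peak its own curve predicts and redo the log-log fit. Evidence for such shifts is limited to one species, so I won't presume the direction.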